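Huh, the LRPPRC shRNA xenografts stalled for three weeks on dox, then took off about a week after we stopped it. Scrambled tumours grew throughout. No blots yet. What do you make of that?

That looks like reversible growth arrest from LRPPRC knockdown. The cells probably survived with reduced oxidative phosphorylation, and a week is plausible for dox to clear and LRPPRC, mitochondrial mRNAs and respiratory complexes to recover. Provided the scrambled mice also received dox, the drug alone is an unlikely explanation, although an off-target hairpin effect remains possible. Dox also inhibits mitochondrial translation, which may hurt depleted cells while sparing scrambled ones, so regrowth could partly reflect relief from the drug. This may not apply in your model, so check with the rescue below.

I'd blot tumours taken on dox and after regrowth for LRPPRC, SLIRP and MT-CO1 or MT-CO2, alongside matched scrambled samples. All should fall and then recover. Mouse stroma can mask knockdown, so add human-specific qPCR or staining. If you have no tissue from the stall, put some regrowing tumours back on dox now, size limits permitting, and harvest after seven to ten days. A second stall would also show that they remain sensitive, whereas continued growth would suggest escape.

Next time, include a continuous dox arm, since that separates recovery after withdrawal from escape that would have happened by week four anyway. Add a second hairpin for specificity, and compare hairpin-resistant LRPPRC at near-normal levels with empty vector, both on unchanged dox, to test whether restoring the protein is enough. Stain for Ki-67 and cleaved caspase-3 to distinguish arrest from division balanced by death.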